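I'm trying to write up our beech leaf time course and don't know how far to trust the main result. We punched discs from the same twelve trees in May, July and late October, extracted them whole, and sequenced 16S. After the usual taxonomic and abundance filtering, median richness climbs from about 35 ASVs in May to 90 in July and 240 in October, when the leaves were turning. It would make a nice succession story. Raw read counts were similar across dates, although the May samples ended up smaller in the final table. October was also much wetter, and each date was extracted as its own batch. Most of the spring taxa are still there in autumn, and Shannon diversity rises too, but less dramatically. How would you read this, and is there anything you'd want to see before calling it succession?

I'd suspect that unequal bacterial read depth explains part of the rise. May probably lost more reads to chloroplast and mitochondrial filtering, because young leaves carry few bacteria relative to host DNA. That would hide rare taxa and affect richness more than Shannon, as you see.

I'd want these checks, starting with the first two:

- Tally reads lost at each filter by date to confirm where May's went.
- Plot rarefaction curves after host removal, then compare at equal depth or coverage, with tree as a random effect. If May plateaus near 35 and October stays far higher, depth isn't the explanation.
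- Inspect each batch's blanks. Date and batch are confounded, so only extracting spare discs together can really separate them.
- Partition beta diversity into turnover and nestedness. Persistent spring taxa suggest accumulation, whereas consistent shifts in dominance across trees would support succession.
- Measure bacterial load per disc by qPCR with primers that avoid host DNA.

If May is too shallow to compare, try 799F/1193R to avoid chloroplasts, gel purifying away the larger mitochondrial band. Success varies, so sequence a few May extracts first. If host reads stay high, add C3 spacer or PNA blockers matching whichever beech organelles remain, checking for lost taxa against unblocked libraries. Then resequence all dates together with one protocol.

Should the trend survive, I'd report a seasonal increase in diversity, consistent with succession if composition also shifts, and acknowledge that one season cannot separate rain from leaf aging.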